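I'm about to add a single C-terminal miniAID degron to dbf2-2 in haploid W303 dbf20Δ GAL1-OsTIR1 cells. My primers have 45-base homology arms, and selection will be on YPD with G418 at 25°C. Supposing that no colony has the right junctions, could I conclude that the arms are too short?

No. You are stacking a tag on a mutation in a protein with no substitute. Fusions alter molecular contacts, and mutants can expose effects that normal cells hide. In fission yeast, tagging the wall enzyme Bgs1 partly corrects a division mutant's defects, while normal cells have nothing to correct.

Your combination goes the other way. The tag probably leaves too little Dbf2 activity, so correct integrants die and you would blame good primers.

One repeat and three are both lethal in this background, even without auxin or galactose. Introduce CDC14-TAB6-1 first; this dominant allele partly bypasses Dbf2 by loosening Cdc14 from the nucleolus. Then tag with 3×miniAID at 25°C and confirm that the temperature-sensitive mutations remain. Those clones grow well, but still stop proliferating on galactose plus auxin.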